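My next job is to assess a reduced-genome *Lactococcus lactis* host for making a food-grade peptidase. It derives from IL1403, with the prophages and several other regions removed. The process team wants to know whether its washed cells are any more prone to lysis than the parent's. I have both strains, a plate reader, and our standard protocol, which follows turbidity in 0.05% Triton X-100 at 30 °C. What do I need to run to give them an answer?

A lysis curve arises as cells break open and the suspension clears, at a rate that depends on the buffer and temperature as well as the strain. That matters here. Prophage-free IL1403 lyses faster than its parent in plain buffer at 37 °C, yet matches it in Triton, and both lyse weakly in plain buffer at 30 °C. My host has further deletions, so I need to measure its behavior directly, and our protocol alone could wrongly reassure the team.

I'll harvest three independent cultures per strain at an OD600 of 0.6, wash once in 50 mM potassium phosphate, pH 7.0, and resuspend to 0.7. Each will be tested with and without 0.05% Triton at both 30 and 37 °C, with readings every 15 minutes. Percentage lysis is 100 × (1 − ODt/OD0), from blank-corrected readings at time t and at the start.

I'll judge each strain gap against the scatter among cultures. My report will give the result for each condition and lead with plain buffer at 37 °C.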